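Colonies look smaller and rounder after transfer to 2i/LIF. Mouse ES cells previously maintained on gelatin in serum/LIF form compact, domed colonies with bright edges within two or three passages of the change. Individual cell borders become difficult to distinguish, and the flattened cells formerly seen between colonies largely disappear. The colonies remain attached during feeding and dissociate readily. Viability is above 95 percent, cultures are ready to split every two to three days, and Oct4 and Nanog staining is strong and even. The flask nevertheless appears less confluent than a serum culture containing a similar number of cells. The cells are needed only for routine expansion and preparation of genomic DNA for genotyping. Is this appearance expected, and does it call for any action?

This appearance is expected, and no action is needed. Compact, domed colonies with bright edges and indistinct cell borders are typical of mouse ES cells in 2i/LIF. The flattened cells disappear because the medium suppresses differentiation and supports already differentiated cells poorly.

The same number of cells now covers less surface, so split by colony size or cell count rather than waiting for serum-like confluence. The current interval of two to three days is appropriate, and cells can be pelleted for genomic DNA at any routine passage.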